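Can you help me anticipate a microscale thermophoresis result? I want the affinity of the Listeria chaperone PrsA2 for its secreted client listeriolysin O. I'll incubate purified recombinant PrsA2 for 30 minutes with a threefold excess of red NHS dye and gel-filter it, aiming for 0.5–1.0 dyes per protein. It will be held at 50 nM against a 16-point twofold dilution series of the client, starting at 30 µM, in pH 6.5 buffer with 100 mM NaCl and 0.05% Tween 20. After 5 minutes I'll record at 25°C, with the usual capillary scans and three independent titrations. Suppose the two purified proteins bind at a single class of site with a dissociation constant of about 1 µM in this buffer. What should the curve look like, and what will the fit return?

At 50 nM, labelled PrsA2 is about twentyfold below the dissociation constant, so free and total client concentrations are nearly equal. Your series runs from 30 µM to about 0.9 nM, covering essentially zero to 97% occupancy. Five minutes should be enough for a typical micromolar interaction to equilibrate.

Could the dye distort binding? It would have to sit at or near the interface on a large share of molecules. PrsA2 is lysine-rich, and one dye or fewer per protein will be spread over many amines, leaving any given contact mostly unmodified. Tween also suppresses dye-mediated sticking, so a substantial shift is unlikely.

Expect a single sigmoid of normalised fluorescence against log client concentration. It will be flat at low nanomolar levels, pass through most of its transition between 0.1 and 10 µM, and approach a plateau at the top points. It may rise or fall, depending on how binding changes the thermophoretic response. A one-site fit should return a dissociation constant of about 1 µM, with the three titrations probably agreeing within roughly twofold.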